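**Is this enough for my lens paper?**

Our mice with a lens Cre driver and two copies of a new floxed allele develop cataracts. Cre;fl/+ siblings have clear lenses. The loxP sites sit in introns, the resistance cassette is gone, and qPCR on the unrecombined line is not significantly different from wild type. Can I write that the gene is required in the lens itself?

**Best answer:** Using Cre;fl/+ siblings is customary, but it cannot distinguish lens deletion from a recessive defect throughout the mouse. An allele can pass all three of your checks and still make almost no protein without Cre, since introns can be functional and qPCR detects only an RNA fragment. The frequency of this is unclear, so test yours.

Examine age-matched Cre-negative fl/fl mice for cataracts, and stain their lenses for protein before opacity would begin. If both are normal, your conclusion is supported. If they resemble your mutants, the site of action is unproven.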